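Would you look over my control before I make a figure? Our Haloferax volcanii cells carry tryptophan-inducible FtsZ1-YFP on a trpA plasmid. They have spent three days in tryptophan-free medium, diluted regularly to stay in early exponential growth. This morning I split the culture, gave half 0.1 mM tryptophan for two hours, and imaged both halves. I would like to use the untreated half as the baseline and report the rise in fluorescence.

Compare mean cellular fluorescence, minus background, at matching unsaturated settings, with the untreated half as your baseline. Extra care is needed when such cultures reach stationary phase, where leakage creates faint spots in about as many cells as continuous induction fills with bright, probably aggregated foci. Those faint spots take around 12 hours of growth to clear. Your cells have been growing exponentially for days and received only a brief induction, so neither condition applies. You need no additional regrowth, and can make the figure as planned.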